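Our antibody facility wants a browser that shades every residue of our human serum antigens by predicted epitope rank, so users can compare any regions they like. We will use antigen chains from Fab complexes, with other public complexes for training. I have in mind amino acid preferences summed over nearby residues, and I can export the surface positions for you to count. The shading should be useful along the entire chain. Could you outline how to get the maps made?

Please export complete chains. Your maps depend on ranking every residue, and a table counted from surface positions does that less well. With propensities alone, a 10% relative accessibility cutoff sacrifices nearly 0.1 of all-residue AUC, and a refitted exposure term repairs only some of the damage.

1. Divide the antigens into folds by homology, and fit only on training folds.
2. Give each amino acid the value log(frequency in epitopes / frequency in all non-epitope residues), counting the core too.
3. Around each residue, sum those values out to a Cα distance of about 22 Å, tapering the weights from 1 to 0.2. Skip sequence smoothing.
4. Subtract the neighbour count in the half-sphere facing the side chain, with a tuned radius and weight. This adds roughly 0.01 AUC.
5. Check held-out AUC, then turn scores into within-chain percentiles for shading.

Warn users that some glycoproteins can score below chance, and that an advantage for picking just the top few residues has not been established. For your full-length maps, use the unfiltered table.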